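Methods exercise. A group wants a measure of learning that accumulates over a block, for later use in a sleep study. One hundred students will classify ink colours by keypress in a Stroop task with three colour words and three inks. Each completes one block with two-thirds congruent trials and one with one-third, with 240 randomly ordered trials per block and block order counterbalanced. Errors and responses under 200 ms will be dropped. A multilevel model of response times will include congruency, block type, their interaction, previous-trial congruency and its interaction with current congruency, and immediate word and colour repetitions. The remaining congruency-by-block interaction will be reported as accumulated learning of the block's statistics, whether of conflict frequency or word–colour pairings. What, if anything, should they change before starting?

With three words and three inks, one-third congruent makes the word uninformative, whereas two-thirds congruent makes it predict its own colour. Conflict frequency and word–colour pairing are therefore entangled, but the group accepts either kind of learning, so I see no need to separate them.

Each trial then leaves some trace. It might join a lasting estimate of the block's statistics, or it might influence the next few responses and fade. Random ordering does not make those equivalent across blocks, because at every lag a trial in the mostly congruent block is twice as likely to have been congruent.

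Dropping errors and very fast responses should remove relatively little data, and counterbalancing should keep general practice from favouring one block type. A hundred students with 480 trials each should also estimate the average interaction well. None of those steps worries me much.

The model is where the traces get assigned. Effects of the immediately preceding trial go into the sequential and repetition terms. Effects from two, three or five trials back have no term of their own, so they can flow into the congruency-by-block interaction. The same applies to retrieving the response last made to the current word, which usually appeared more than one trial ago, though results differ between labs on how much of the interaction this retrieval explains. A student who remembered only the last handful of trials could thus produce the proposed measure while accumulating nothing. That matters for a sleep study, since such traces would be gone long before bedtime.

Adding more lags would help, but the answer would then depend on how the fading was modelled. I would rather make recent experience the same by design and see whether the earlier block still matters.

I would have them follow each block, without a break, with the same half-congruent sequence of about 80 trials. They should discard the first 20 and use the congruency-by-preceding-block interaction in the remainder as their measure. This will probably shrink the effect, since lasting learning also gets updated, but what survives cannot come from the last few trials alone. I am confident the original measure is ambiguous, and only moderately hopeful that a sizeable lasting effect will remain.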